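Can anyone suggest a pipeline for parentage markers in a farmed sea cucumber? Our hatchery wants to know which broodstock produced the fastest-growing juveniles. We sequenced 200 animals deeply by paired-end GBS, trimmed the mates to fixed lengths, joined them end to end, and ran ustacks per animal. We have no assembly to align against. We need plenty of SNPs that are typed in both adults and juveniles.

Build your own reference with a second ustacks pass. The standard cstacks merge can shed a majority of common tags, especially well-covered ones, and reports no error.

1. Export all consensus sequences to one FASTQ, using unique animal-plus-locus names and a fixed high quality score.
2. Cluster that file with ustacks at `-m 1`, since every entry stands for an assembled locus. Try `-M 2 -N 4` for outbred stock.
3. Count different animals per cluster, and require, say, 100.
4. Search the remaining tags against themselves with blastn, leaving one from each set matching at 98% or better.
5. Map the trimmed reads with Bowtie 2, and accept GATK genotypes backed by about eight reads or more. Drop SNPs beside the join, where indels cause artifacts.

Step 4 is crucial for parentage. When both alleles have their own reference entry, a heterozygous parent appears homozygous at two loci, and you lose an informative marker.

This has only modest support, from plants and older Stacks versions. Run cstacks alongside it, confirm that its shared tags nearly all reappear, and expect little improvement if it already does well.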